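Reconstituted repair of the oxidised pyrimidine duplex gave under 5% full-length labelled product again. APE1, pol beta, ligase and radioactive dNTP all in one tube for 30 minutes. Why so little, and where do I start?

The likeliest cause is a missing DNA glycosylase, if that list is complete. Under ordinary repair conditions APE1 cuts poorly at oxidised bases, so pol beta has almost no gap to fill. Add NTH1 or E. coli EndoIII, which remove most oxidised pyrimidines and leave an end that APE1 can clean up. NEIL1 also works, but needs PNKP to remove the 3' phosphate it leaves.

I'd start with 50 nM duplex, 20 to 50 nM glycosylase, 10 nM APE1, 5 nM pol beta and 20 nM ligase. Use 50 mM HEPES pH 7.5, 50 mM KCl, 5 mM MgCl2, 1 mM ATP, 1 mM DTT and 0.1 mg/ml BSA. Give the glycosylase and APE1 15 minutes at 37°C, then add the rest for 30 minutes.

If you left out the glycosylase deliberately to study nucleotide incision repair, split the reaction. APE1 cuts some oxidised bases directly, but prefers much less magnesium than the later steps need. Incubate with APE1 alone at pH 6.8 with 0.1 mM MgCl2 and confirm incision. Then adjust to the buffer above and add the rest, with all four dNTPs and FEN1 to remove the damaged flap.

To locate any remaining block, end-label the lesion strand, use cold dNTP, add the enzymes cumulatively in separate tubes and run a 20% denaturing gel. A uracil duplex with UDG makes a good positive control. Keep the lane without ligase, since repaired and uncut strands are the same length.

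If the strand stays uncut with glycosylase present, check annealing and try a fresh enzyme or NEIL1. If it is cut but not extended, raise APE1, because removing the 3' blocking sugar is slow. Also check that your dNTP pairs with the base opposite the lesion, meaning dCTP opposite G or dTTP opposite A. Undiluted label is often well below micromolar, so add the same nucleotide cold to 2 to 5 µM.

If the product stalls one nucleotide longer than the cut fragment, ligation is failing. Use fresh ATP and try T4 ligase, which will show whether the nick is sealable.

Finally, confirm that the label is on the alpha phosphate, and calculate yield against a spotted standard of known specific activity. With dNTP in excess, even complete repair incorporates only a small percentage of the total counts.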